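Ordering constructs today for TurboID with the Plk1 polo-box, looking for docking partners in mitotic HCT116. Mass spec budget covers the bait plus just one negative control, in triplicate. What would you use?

I'd use the identical TurboID fusion carrying H538A and K540M (human Plk1 numbering). These substitutions cripple phosphopeptide binding while preserving the fold, so the comparison picks out proteins whose labelling depends on docking. Keep the linker, epitope tag and vector the same, and include both polo boxes and the polo cap, roughly residues 345 to 603, with TurboID at the N terminus in place of the kinase domain.

Order W414F/H538A/K540M as a backup, which also alters the peptide-binding cleft. In yeast Cdc5, mutating only the two phosphate-contacting residues leaves substantial docking on cohesin. That may not apply to human Plk1, but residual docking in your control would hide real partners.

The mutant will also lose much of its kinetochore and centrosome localisation, so some hits will be neighbours of the real partners. Prioritise those with Ser-pSer/pThr-Pro motifs, allowing for sites without the proline, and confirm your favourites by phosphatase-sensitive pulldown. Free TurboID would be better for a general neighbourhood map, including partners that bind independently of phosphorylation.

Order all three as doxycycline-inducible constructs for stable lines, because excess polo-box domain displaces endogenous Plk1 and disrupts chromosome alignment. Use the lowest induction that gives clear labelling, with protein levels matched by blot. If even that perturbs mitosis, fall back on full-length Plk1 with and without the same mutations.

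For a first run, induce overnight, arrest for 12 to 16 hours in 100 ng/ml nocodazole, add 50 µM biotin for the last 30 minutes and collect by shake-off. Use 5 to 10 µM STLC instead if you want microtubules present. Either arrest will underrepresent anaphase partners. Wash well in cold PBS to remove free biotin, lyse in RIPA and start with 2 to 3 mg of protein per streptavidin pulldown. Grow the three replicates independently, processing bait and control side by side.

Before spending the mass spec budget, check that mitotic indices match and that fluorescent streptavidin marks kinetochores and centrosomes much more strongly with wild type. Then blot a small pulldown for a known partner such as BubR1 or Bub1, including parental cells since that only costs a lane. Compare both mutants here, and switch to the triple if it labels the partner less at matched expression. Clear enrichment over your chosen mutant means you're ready to submit.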